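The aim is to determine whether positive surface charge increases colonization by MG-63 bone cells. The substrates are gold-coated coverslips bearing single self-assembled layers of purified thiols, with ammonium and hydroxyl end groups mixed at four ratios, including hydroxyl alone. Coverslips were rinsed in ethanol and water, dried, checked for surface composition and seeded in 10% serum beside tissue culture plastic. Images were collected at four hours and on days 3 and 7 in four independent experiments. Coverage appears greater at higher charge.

Cell counts reflect both the surface presented and anything that seeps out from beneath it. This matters for briefly rinsed thiol–acrylate hydrogels, whose bulk probably retains free polymer or solvent that hinders attachment. Strong charge can conceal that inhibition, so such gels need several days of dialysis and a comparison with rinsed gels before charge is judged necessary.

Our substrates are single molecular layers on solid gold. They have no swollen network in which to store polymer or solvent, and rinsing reaches the whole coating. We will therefore analyze the existing counts directly, without adding an extraction group.

1. Images will be coded to hide their composition and segmented with common settings. Fields will be excluded only for poor focus or visible damage to the gold.
2. We will calculate live cells per square millimeter, spread area and circularity, defined as 4π × area/perimeter².
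3. Fields will be averaged within coverslips, and coverslips within experiments. Each composition will thus contribute four biological replicates.
4. The primary outcome, day-seven live density, will be analyzed by ANOVA with composition as the factor and experiment as a block. We will inspect residuals and use a log transformation if variance increases with the mean.
5. Each charged surface will be compared with the hydroxyl surface by Dunnett's test. Effects will be reported with 95% confidence intervals and plotted against measured ammonium content.
6. Four-hour counts will indicate whether differences begin at attachment. Day-three counts and morphology will be secondary outcomes, and plastic controls will show whether each cell preparation attached normally.

A consistent increase will be reported as better colonization with greater cationic content. The conclusion will apply to these cells and monolayers in serum, where adsorbed proteins may mediate the response.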